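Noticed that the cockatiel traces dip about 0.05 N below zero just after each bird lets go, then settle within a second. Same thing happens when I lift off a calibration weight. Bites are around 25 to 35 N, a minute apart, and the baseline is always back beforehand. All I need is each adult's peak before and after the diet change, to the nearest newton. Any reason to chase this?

No, there's no reason to chase it. Getting the same dip with a calibration weight shows that it's the instrument recovering from unloading. At 0.05 N it is at most 0.2% of a bite and a twentieth of your reporting step. It also comes after the peak and is gone long before the next bite.

Keep reading each peak relative to the baseline just before the bite, avoid zeroing during that second of recovery, and go ahead with the diet comparison.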